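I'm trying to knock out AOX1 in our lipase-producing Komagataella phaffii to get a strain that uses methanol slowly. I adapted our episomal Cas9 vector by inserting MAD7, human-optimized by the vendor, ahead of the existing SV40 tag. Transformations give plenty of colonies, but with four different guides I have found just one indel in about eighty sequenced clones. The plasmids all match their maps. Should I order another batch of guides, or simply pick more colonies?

Rebuild the nuclease gene before doing either. MAD7 guides often fail, but all of yours share a more likely limitation. In this yeast, human-codon MAD7 with the SV40 nuclear localization signal usually edits very poorly, even though Cas9 does well with it.

Take SV40 out and put the K. phaffii Set7 signal in frame after full-length MAD7, with the only stop codon at the end. Do not assume that this rescues your vendor's gene fully. Human optimizations encoding the same protein can differ severalfold with Set7, so also build an exact copy of a version validated with that signal. Avoid switching to host codons as a shortcut, because that combination with Set7 may not edit at all.

The evidence comes largely from one locus and vector. Check it by running both new constructs and your present one with the same GUT1 guide. Record transformant yields, score 40–70 random colonies apiece for weak glycerol growth, and sequence several. Then retry your four AOX1 guides in the best construct, ordering more only if they still fail.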